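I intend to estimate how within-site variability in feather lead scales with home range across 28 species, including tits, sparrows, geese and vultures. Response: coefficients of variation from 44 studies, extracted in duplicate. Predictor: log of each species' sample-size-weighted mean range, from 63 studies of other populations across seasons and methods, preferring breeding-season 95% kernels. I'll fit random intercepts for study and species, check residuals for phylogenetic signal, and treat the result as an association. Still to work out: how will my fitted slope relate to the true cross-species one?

Let's start with what ordinary regression was built for: predictors that are set or measured almost exactly. It relies on their error being small compared with their spread. Our home ranges come from other populations, seasons and methods, so we should ask whether they still have that property. Independent error flattens a slope, multiplying it by the true between-species variance divided by the sum of that variance and the error variance.

Now we put rough numbers on the board. A tit ranges over about a hectare or a few, while a vulture can cover thousands of square kilometres. That is five or six orders of magnitude, so we might have a standard deviation of 1.5 in log10 units, or a variance of 2.25. If a borrowed value is typically wrong threefold, the error variance is about 0.23 and we keep 91% of the slope. Even with fivefold errors we keep about 82%. To halve it, we would need typical errors of thirtyfold, which is implausible when we favour one season and estimator. We may swap two sparrows in rank, but we won't confuse either with a vulture.

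Could the error be systematic instead? Tracking may miss more of a small bird's range, stretching our axis, while breeding ranges may understate the movements of geese and vultures, compressing it. Yet even a threefold distortion of one end relative to the other changes a five-log span by only about 10%, and the direction isn't obvious.

So we should expect the fitted slope to be close to the true cross-species association, probably flattened by roughly 5–15%. With 28 species, that bias will probably be smaller than the sampling uncertainty. We can fit the model as planned, and use the disagreement among range studies of the same species to put a figure on the slight attenuation.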